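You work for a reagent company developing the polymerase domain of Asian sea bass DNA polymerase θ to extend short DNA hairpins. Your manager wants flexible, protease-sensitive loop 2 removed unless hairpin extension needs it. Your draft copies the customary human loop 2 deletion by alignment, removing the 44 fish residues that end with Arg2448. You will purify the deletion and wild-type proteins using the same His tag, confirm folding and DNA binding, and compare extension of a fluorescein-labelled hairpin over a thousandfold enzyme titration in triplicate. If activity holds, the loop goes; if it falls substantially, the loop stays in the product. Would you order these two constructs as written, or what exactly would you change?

My assay will tell me what happens when these particular 44 residues are removed. My manager wants to know whether the flexible loop is needed. Those are the same question only if the deletion takes out the loop and spares the working polymerase around it.

Most of the comparison is sound. The shared His tag and fluorescein label affect both proteins, and a thousandfold titration in triplicate should stop saturation from hiding a large defect. Retained activity would be easy to interpret. It is a fall that could mislead me, because I would then keep a protease-sensitive segment in the product.

So I need to look at the endpoints, which I have inherited without justifying. The segment runs from 2405 to 2448 and finishes on an arginine. Loop 2 emerges from the thumb, where basic residues grip the primer backbone, and that grip matters especially for short, poorly paired primers. The customary human deletion extends to about Arg2315, which I understand to be one of those primer contacts. Fish Arg2448 is probably its counterpart, in which case I would be removing a conserved contact along with the disordered insert. Copying the human boundary would simply copy that confound.

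Would my controls catch it? A protein missing one surface arginine could fold normally and still bind DNA through its other contacts, yet position a short hairpin poorly for extension. Every check would pass, and I would wrongly blame the loop. Keeping the arginine with a few preceding residues costs almost nothing, since it still removes most of the flexible sequence and leaves some slack at the junction.

I would order wild type as planned but shorten the deletion to residues 2405–2444, preserving Arg2448 and the three residues before it. I think it likely, though unproven in the fish enzyme, that this arginine helps hold the primer, so deleting it risks making a dispensable loop look essential. The purification, assays and decision rule stay as drafted.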